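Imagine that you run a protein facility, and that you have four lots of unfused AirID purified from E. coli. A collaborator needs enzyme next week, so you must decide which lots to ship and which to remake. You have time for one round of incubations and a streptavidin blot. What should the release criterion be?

Put an acceptor protein in every tube. That choice matters most, because this enzyme can be fully functional and show no biotin band of its own. Demand a self-band and you will remake good lots.

So add an AviTag protein, not previously biotinylated and different in size from AirID, together with biotin, ATP and magnesium. Leave the enzyme out of one tube. You are certifying catalysis here, and your collaborator will still need a bait fusion and a known partner to demonstrate proximity labelling. Ship the lots that label the acceptor above that control.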